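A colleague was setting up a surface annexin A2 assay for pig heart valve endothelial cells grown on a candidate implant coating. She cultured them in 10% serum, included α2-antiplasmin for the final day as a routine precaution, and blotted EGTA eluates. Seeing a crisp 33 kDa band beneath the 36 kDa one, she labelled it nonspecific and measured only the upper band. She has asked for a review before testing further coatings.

The lower band should not be dismissed, because it is probably clipped annexin A2 and omitting it understates the surface pool. Antiplasmin covers only one route to that fragment. Serum-containing cultures can also have a chymotrypsin-like activity, sometimes the dominant one, whose product runs almost exactly with plasmin's. A crisp band is consistent with one of the two products remaining.

She should repeat the incubation with 0.66 µM α2-antiplasmin and 30 µM freshly added chymostatin present together from the outset. Simply swapping to chymostatin would leave plasmin free to cut. Wells receiving either inhibitor alone or neither should go on the same blot, with a C-terminal antibody, good separation from 30 to 36 kDa, and stripped-cell lysate as the intact standard.

If only traces remain below 36 kDa with both inhibitors, she can compare coatings. That check matters because the pairing has only qualitative support from one endothelial line. She should also examine the medium, as plasmin inhibitors can promote release of annexin A2 on membranes.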